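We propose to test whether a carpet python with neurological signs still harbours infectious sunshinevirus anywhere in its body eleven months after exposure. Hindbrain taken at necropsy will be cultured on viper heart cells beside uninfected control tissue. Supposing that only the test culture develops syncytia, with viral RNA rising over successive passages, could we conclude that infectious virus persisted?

The specimen follows the pathology, which in chronic disease may point away from the surviving agent. Indeed, brain from long-infected pythons is a poor source of this virus despite its lesions, perhaps because they are partly immune-mediated. High-load swabs and pooled liver and kidney are more productive.

However, that weakness misleads only when a negative culture is read as absence. You ask about a positive one, and about persistence anywhere in the animal. An unpromising tissue makes success less likely, but cannot create a virus that multiplies through passage while controls stay clear. Even if it came from blood within the sample, it came from this snake. Given that result, your conclusion would stand, and you could report it without culturing another site.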